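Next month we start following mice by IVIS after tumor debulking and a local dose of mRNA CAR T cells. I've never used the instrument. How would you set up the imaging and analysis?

I'd image before surgery, after debulking but before dosing, on days 2, 4, 6 and 8, then twice weekly. Early sessions matter because mRNA CAR expression fades within about a week. Assuming firefly luciferase:

1. Book core training and practice on two or three tumor-bearing mice. Image every two minutes for 30 to 40 minutes after luciferin to find the plateau.
2. Inject D-luciferin at 150 mg/kg intraperitoneally (10 µL/g of 15 mg/mL), anesthetize with about 2% isoflurane, and image at your chosen delay, usually 10 to 15 minutes.
3. Shave the site and position it upward, with dividers between mice. Use sutures if possible, since clips block light.
4. Start with auto exposure, medium binning, f/1 and an open emission filter. Keep the field of view fixed and peak counts between 600 and 60,000.
5. In Living Image, measure total flux (photons/second) with identically sized regions, including a background region. Use one color scale throughout.
6. Balance groups by residual signal. Plot each mouse on a log axis and compare changes in log flux from the postoperative baseline with a mixed model.

Include vehicle and same-donor mock-electroporated T cells. Make CAR versus mock over days 2 to 8 your primary comparison, confirming that window in a pilot. Keep late remission secondary, because mock cells, especially unexpanded ones, can clear small subcutaneous xenograft remnants over the following weeks and hide the CAR benefit.

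Take caliper readings too, because blood and necrosis dim the signal. If a mouse suddenly goes dark, suspect a missed luciferin injection and reinject before believing it.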